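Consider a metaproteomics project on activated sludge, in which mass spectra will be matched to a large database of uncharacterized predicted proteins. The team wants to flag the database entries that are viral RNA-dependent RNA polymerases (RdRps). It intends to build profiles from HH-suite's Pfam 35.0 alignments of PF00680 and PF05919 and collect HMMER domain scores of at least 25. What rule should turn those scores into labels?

Start with how a score arises. A profile summarizes the residues in each column of an alignment, and its score measures how much better it explains a protein than a random background model does. Passing 25 therefore shows resemblance to the alignment, without showing whether another family would fit better.

Next, consider what else the database holds. Reverse transcriptases (RTs) are abundant, distant relatives of RdRps. With these two profiles at this cutoff, most hits are closer to RTs, and labelling by family name can overstate viral candidates about tenfold. Matching spectra cannot repair this, because each identified protein inherits its database label.

Both alignments contain RT-like sequences beside a distinct RdRp group. That mixture is the likely source of the excess, although kinship alone might let RTs through. Under either explanation, the missing quantity is how well each hit fits an RT model.

Since bit scores are log odds against background, subtracting one from another compares the two families:

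D = score against the RdRp profile − score against the RT profile.

A positive D favors RdRp, and the procedure follows from what is needed to calculate it.

1. Infer a tree from each source alignment to separate its members.
2. Recognize the RdRp group by its named RdRps, and the RT group by members such as maturases and group II intron proteins.
3. Build one profile from each group.
4. Score every hit against both profiles from the relevant family, and retain it only if D exceeds zero. This is the decisive step.

The rule has been applied in real searches, without being measured against stricter cutoffs or assessed for lost RdRps. Because D only ranks two alternatives, a retained protein is a candidate. Remove any with a strong BLAST match to RT or an RT-like core in PalmScan, and flag the remainder as candidate viral RdRps.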